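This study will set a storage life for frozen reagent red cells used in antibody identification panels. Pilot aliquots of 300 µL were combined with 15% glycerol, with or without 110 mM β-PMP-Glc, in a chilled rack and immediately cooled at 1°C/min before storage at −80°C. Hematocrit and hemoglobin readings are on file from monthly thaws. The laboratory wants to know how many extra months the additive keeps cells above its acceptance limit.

Storage life will be estimated only after handling before freezing has been settled. Added cold or frozen at once, β-PMP-Glc can leave integrity 10–20 percentage points below glycerol alone, whereas 5–10 minutes at room temperature should give a similar gain. Curves fitted to the pilot could therefore blame storage for damage done on the first day.

1. We will prepare fresh aliquots and hold them for 0, 5, 10 or 30 minutes, on ice and at room temperature, each with its own glycerol control. Additions will be staggered to keep exposure exact. Ten warm minutes is the provisional standard, since half an hour can erode the benefit.
2. We will test concentrations above and below 110 mM without interpolating between them. Half the dose can be worse than none.
3. Aliquots will be nucleated at −5°C, held five minutes, cooled at 1°C/min to −40°C and moved to −80°C. Moving them earlier speeds freezing and favors the control. Companion aliquots thawed before the move will show when injury occurs.
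4. After thawing at 37°C, percent integrity will be calculated as 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], with hematocrit as a fraction.
5. Conditions will be selected on post-thaw integrity, because neither unfrozen hemolysis nor ice crystal size reliably predicts it. Methemoglobin will be measured to exclude intact but oxidized cells.
6. We will then restart the storage series under the selected conditions, model integrity against time with donor accounted for, and estimate when each formulation crosses the acceptance limit. The pilot will be reported separately as describing cold preparation.

The timing guidance rests on one compound in one laboratory, and its mechanism is unknown, so step 1 serves as our own check. Larger volumes and glycerol removal will need separate validation.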